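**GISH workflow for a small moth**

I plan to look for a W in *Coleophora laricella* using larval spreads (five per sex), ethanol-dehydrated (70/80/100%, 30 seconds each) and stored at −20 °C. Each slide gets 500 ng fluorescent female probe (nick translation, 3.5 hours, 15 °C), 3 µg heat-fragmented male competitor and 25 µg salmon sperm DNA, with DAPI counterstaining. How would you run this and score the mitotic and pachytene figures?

Your cells are most vulnerable before fixation, when tiny tissues can dry out or overswell. Dissect late larvae in saline, swell wing discs and testes for about ten minutes in 75 mM KCl, and fix promptly in Carnoy's. Fix ovaries directly to preserve W heterochromatin, then spread in 60% acetic acid at about 45 °C. Once fixed, the chromosomes stay at their stage, so brief dehydration and freezing are harmless. Check that you have pachytene oocytes before using probe.

In the hybridisation mix, shared repeats meet a sixfold excess of male competitor, leaving W-enriched sequences to stand out. A W poor in distinctive repeats could label weakly, but your amounts should reveal a differentiated one.

I would run it as planned. Dehydrate the thawed slides again, treat with RNase, and denature in 70% formamide at 68 °C for about 3.5 minutes. Apply denatured probe mix, hybridise for three days at 37 °C, and wash in 0.1× SSC at about 62 °C. Score a W as one consistently painted chromosome in female mitoses and one painted partner in a pachytene bivalent, absent from males at matched exposure. If none appears, compare chromosome counts and look for a Z univalent before concluding that females lack a W.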